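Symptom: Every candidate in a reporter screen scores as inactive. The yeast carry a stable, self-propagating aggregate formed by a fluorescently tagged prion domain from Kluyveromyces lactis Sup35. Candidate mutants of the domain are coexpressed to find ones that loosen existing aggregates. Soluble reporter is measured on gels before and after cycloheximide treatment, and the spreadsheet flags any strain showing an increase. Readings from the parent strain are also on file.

Likely cause: The threshold ignores continued capture. Aggregates can drain the soluble pool once synthesis ends, so an active mutant may simply prevent a drop.

Remedy: Compute soluble after / soluble before, and replace the cutoff of 1 with a statistical comparison against the parent's ratio at matched expression. Retest higher-scoring candidates, adding 3 mM guanidine hydrochloride to inhibit Hsp104. Keep those whose decline returns, which argues against mere failure to join aggregates. Evidence for this reading comes from baker's yeast Sup35, so measure your reporter's own baseline and guanidine response in the parent.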